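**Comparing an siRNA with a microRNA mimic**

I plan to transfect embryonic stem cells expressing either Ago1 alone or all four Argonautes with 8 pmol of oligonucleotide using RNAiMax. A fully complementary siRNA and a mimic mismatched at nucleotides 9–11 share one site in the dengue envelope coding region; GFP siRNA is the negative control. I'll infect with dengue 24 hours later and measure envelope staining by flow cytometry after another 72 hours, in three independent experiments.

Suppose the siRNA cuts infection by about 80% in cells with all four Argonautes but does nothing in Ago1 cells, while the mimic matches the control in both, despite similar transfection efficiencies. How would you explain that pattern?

Let's start with what each duplex can do. Ago2 cuts a paired target opposite guide nucleotides 10 and 11, whereas Ago1 has essentially no slicing activity. Mismatches at 9–11 allow binding but prevent cutting. So only one of our four combinations can slice, and that is the one that protects.

Could the coding-region site be handicapping the mimic? Quite plausibly, because ribosomes displace bound Argonaute, and repression needs sustained occupancy while cleavage needs only one successful visit. But a single bulged site usually gives modest repression even in a 3′ untranslated region, so moving it would be unlikely to approach 80% protection. This limits how widely we generalise from the mimic without changing our explanation of the siRNA.

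Next we ask what else the treatment does. RNAiMax could disturb the endosomes dengue enters through, and duplex RNA could trigger innate defences or compete with endogenous microRNAs. However, the GFP control shares the lipid, RNA dose, harvesting and staining, and embryonic stem cells have weak interferon responses. Those effects would also have to distinguish duplexes differing at just three positions, which is unlikely.

Finally, equal transfection doesn't guarantee equal loading, and four days of division dilute the guides. Could the Ago1 cells simply lack enough loaded complex? Ago1 sheds a perfectly paired passenger strand less readily, so that may contribute. But central mismatches favour its loading, and the mimic also fails in the very cells where the siRNA lasts long enough to work.

We would therefore explain the pattern as Ago2-mediated cleavage of accessible dengue RNA, with non-cleaving repression at this single site too weak to reduce infection measurably. It doesn't show that dengue resists all microRNA regulation. To confirm the assignment, we could add wild-type or catalytically dead Ago2 to the Ago1 cells, expecting only wild-type to restore protection.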